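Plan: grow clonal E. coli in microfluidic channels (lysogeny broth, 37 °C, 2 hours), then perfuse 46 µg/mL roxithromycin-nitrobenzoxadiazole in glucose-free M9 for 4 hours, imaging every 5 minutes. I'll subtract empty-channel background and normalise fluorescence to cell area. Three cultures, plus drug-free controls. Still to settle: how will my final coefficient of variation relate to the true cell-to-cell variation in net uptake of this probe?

Could growth dilute the probe and make some cells look like poor accumulators? That would need substantial, unequal biomass gain during the four hours. Glucose-free M9 supplies no carbon source, and perfusion clears the broth quickly, so growth should largely stop early. Any final divisions split signal and area together, leaving fluorescence per area about unchanged. Dilution is therefore too small to matter.

Background subtraction removes the signal from the medium, area normalisation largely removes size effects, and drug-free cells define the autofluorescence and noise floor. With signal well above that floor, the final coefficient of variation should closely track true cell-to-cell variation in net probe uptake, with slight inflation from measurement noise.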